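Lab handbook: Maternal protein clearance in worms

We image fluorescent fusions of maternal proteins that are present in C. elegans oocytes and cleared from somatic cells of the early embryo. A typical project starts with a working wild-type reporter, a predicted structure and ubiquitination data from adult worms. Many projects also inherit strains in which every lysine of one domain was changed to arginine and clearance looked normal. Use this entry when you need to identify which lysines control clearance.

Keep the domains from those inherited strains on your list. A mutant with many substitutions can be cleared on time even when one of them alone would make it persist. Extra strains cannot fix this, because they all carry the same construct. The evidence for such masking is narrow and its mechanism unproven, so check your protein directly.

1. Rank lysines by observed ubiquitination. Adult data are useful even for embryos. Conservation and surface exposure are weaker substitutes.
2. Change the leading candidates to arginine individually and as one small set, which may cross domains. This step matters most, because fewer changes per fold leave less opportunity to hide an effect. With about ten candidates and no ranking, test each alone.
3. Include candidates from negative blocks alongside those from other regions, since the site could lie in either. Do not rely on add-backs to a lysine-free protein, which carry the same risk.
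4. Compare brightness with wild type in oocytes and in any cells that normally keep the protein. Losing an already faint signal tells you little, and even a bright construct may conceal an effect.
5. Score the fraction of stage-matched cells retaining signal in each independent strain. Distrust persistence confined to a few strains. Use inducible expression where possible, because a stabilized protein may harm reproduction.
6. Split a positive set into the suspected site alone and all the others together. Persistence with only the first localizes the effect. If every single fails, try small combinations, since lysines can act redundantly.
7. Check localization, and measure photobleaching recovery for chromatin proteins, because tighter binding could also explain retention. Obtain biochemical evidence from embryos before calling the residue a ubiquitin acceptor there.

Blocks are still useful when they cause persistence or when sites are redundant, and they are probably safer in disordered tails.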